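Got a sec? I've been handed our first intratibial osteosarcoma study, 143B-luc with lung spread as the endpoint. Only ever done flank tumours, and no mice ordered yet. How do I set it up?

Start with a pilot of six to eight mice to learn the injection and time the lung spread. Get approval covering analgesia and limb endpoints, and practise on cadavers with dye first.

- Order female athymic nudes for use at five to six weeks. NSG mice are the fallback if spread is poor.
- Prepare mycoplasma-free, log-phase cells at about 250,000 in 10 µL PBS, and confirm they glow.
- Under isoflurane with buprenorphine, flex the knee and twist a 27G needle through the tibial plateau into the marrow. Inject slowly along that track with a finer Hamilton needle, pausing before withdrawal.
- Image within a day, then weekly, 10 to 15 minutes after 150 mg/kg intraperitoneal luciferin. Cover the leg for chest images, since its glare hides lung signal.
- Check weight, leg diameter and gait at least twice weekly, and daily once tumours appear. Expect endpoints around four to six weeks.
- Image the lungs ex vivo, then inflate with formalin for H&E counts.

The main trap is forcing cells into the circulation during injection. Chest signal on the first scan suggests direct seeding, so set your exclusion rule beforehand. If strictly spontaneous spread matters, implant paratibially instead. If legs reach their limit before lungs turn positive, lower the dose or seek approval for amputation.

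Size the main study from the pilot, expecting roughly 10 to 12 per group. Keep the same strain, since even another nude background can leave lung deposits too small to image. That may not hold for 143B, so check imaging against H&E if you switch.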